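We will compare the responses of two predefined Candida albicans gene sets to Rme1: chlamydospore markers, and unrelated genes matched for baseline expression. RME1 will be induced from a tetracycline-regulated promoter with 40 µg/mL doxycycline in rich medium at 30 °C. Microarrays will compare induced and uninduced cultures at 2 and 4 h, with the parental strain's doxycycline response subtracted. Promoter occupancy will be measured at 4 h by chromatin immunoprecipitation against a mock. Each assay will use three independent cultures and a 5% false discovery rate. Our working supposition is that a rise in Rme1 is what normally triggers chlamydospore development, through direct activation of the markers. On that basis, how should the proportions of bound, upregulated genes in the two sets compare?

Your induced cultures differ from the uninduced ones in both Rme1 and doxycycline, but subtracting the parental response should remove most of the drug's contribution. What remains would be an interaction between the two, and it would need to favour chlamydospore markers strongly to create your result. There is little reason to expect that.

Overexpression in rich medium deserves more thought, because abundant Rme1 could occupy weak sites and activate genes it normally leaves alone. However, your sets were defined beforehand and experience the same Rme1 dose, so indiscriminate activation should reach the matched genes too. It would have to be very widespread to erase the contrast. Rich medium could conversely withhold a cofactor that some markers need, but if a rise in Rme1 is the trigger, supplying it should bypass much of the usual requirement for inducing conditions.

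The error least certain to cancel is in the immunoprecipitation. Highly transcribed loci can be recovered nonspecifically, and matching baseline expression does not match expression after induction. A mock may not remove all of this, particularly if it comes from uninduced cells. Still, this signal tends to be modest and spread over very active gene bodies, whereas direct binding should give distinct promoter peaks. It might add an occasional bound call, but it would not explain why the markers were selectively induced in the first place.

On your supposition, you should find a substantially higher proportion of genes that are both bound and upregulated among the chlamydospore markers, with few or none in the matched set. The contrast should be clearest at 4 h, when occupancy and expression are measured together, with faster markers already rising at 2 h. Some markers may miss one of the two thresholds, so I would expect strong enrichment without every marker qualifying.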